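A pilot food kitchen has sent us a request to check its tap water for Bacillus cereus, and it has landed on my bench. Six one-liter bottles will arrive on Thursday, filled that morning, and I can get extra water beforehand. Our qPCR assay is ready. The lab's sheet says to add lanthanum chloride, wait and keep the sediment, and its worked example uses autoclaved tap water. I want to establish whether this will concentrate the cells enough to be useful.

The worked example cannot tell me what will happen in Thursday's bottles. Tap water that has not been autoclaved can give essentially no enrichment with lanthanum alone, so I could pour most of the cells away. Too little alkalinity is the suspected reason. The remedy is a generous dose of bicarbonate ahead of the lanthanum, whereas setting the pH anywhere from 7 to 9 brings no improvement.

For each bottle, I will stir in 1.68 g of sodium bicarbonate until it dissolves, making 20 mM. Next comes 2 mL of 100 mM lanthanum chloride, for a final 0.2 mM. The bottle gets 20 minutes of mixing and an hour undisturbed. I will then siphon off 900 mL, reserve some of it, and mix the last 100 mL thoroughly before taking any for extraction.

B. cereus tends to be captured well this way, often at four fifths or more when cells are plentiful. That expectation has a narrow basis and would not carry over to another species. So before Thursday I will test the kitchen's own fresh water, spiked at 10⁶-10⁷ CFU per liter, in replicate bottles containing 0, 10 and 20 mM added bicarbonate.

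Seeing sediment proves nothing, so both layers go through qPCR. Multiplying each concentration by its layer's volume gives total copies, and then:

Capture (%) = 100 × floc copies / (floc copies + supernatant copies)

An unenriched bottom tenth would score about 10%, and I will accept anything above 60%. A negative in either layer leaves the answer unknown and calls for a heavier spike. If the pilot fails, these volumes are small enough to filter through membranes.

This percentage ignores extraction losses, so any cell count also requires comparison with a spike extracted directly. Finally, my report must say that low levels can go undetected even with bicarbonate.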